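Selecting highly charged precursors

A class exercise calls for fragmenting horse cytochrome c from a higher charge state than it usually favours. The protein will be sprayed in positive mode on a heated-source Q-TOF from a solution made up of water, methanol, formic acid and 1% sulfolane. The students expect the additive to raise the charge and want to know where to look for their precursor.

Most people would look at lower m/z, and here they would be right. Sulfolane at 1% adds about two charges to this protein. The same expectation can mislead with DMSO, which above about 3% lowers the charge of small, acid-unfolded proteins in heated electrospray. That result varies between labs and needs checking at the working concentration. This solution contains no DMSO, however. Add two to the usual strongest charge z, calculate m/z = M/(z + 2) + 1.007 with M near 12,360 Da, and select the strongest precursor in that region.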